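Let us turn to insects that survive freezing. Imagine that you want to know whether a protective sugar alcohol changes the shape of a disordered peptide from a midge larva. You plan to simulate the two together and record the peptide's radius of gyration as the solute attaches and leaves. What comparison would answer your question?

Compare bound frames with a separate peptide-only simulation of matching protocol and length. Frames where the solute has left are tempting controls, but in simulations of a disordered androgen receptor fragment, unbound frames are more expanded than the protein simulated alone, which makes binding look like compaction. For your peptide, assume neither agreement nor disagreement between those baselines. An unchanged average size can also conceal a gain in compact helical states. So run the peptide alone, map free energy against size and helicity for both ensembles, and compare their compact helical populations.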